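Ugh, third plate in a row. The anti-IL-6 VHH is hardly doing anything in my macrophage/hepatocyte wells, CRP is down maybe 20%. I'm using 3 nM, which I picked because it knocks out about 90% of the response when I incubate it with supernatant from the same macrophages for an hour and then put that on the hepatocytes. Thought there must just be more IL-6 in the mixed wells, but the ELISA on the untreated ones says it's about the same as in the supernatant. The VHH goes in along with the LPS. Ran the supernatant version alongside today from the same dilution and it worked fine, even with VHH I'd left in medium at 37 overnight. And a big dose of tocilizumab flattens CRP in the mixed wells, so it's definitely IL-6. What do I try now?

Try much more VHH in the mixed wells: 3, 10, 30, 100, 300 and 1,000 nM. My best bet is that 3 nM catches IL-6 too slowly there. In supernatant it gets an hour's head start, whereas freshly secreted IL-6 can reach a neighboring hepatocyte in seconds, at local concentrations your ELISA never sees. At typical on-rates, capture at 3 nM takes minutes or longer. Raising the dose shortens that, but adding it earlier won't.

The next possibility is that the VHH gets used up. The ELISA measures what's left after hepatocyte uptake, so it can underestimate production. For scale, 3 nM can bind at most about 65 ng/mL IL-6, so this is unlikely if you're far below that. The cocultured hepatocytes could also be more sensitive, with a little free IL-6 sustaining CRP. More VHH should help in both cases.

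To separate these, run your supernatant assay at 3 nM using medium from LPS-stimulated mixed wells. If it fails despite preincubation, suspect capacity. If it works, put the macrophages in a transwell above the hepatocytes. Recovering inhibition with a similar unblocked CRP response points to proximity, while continued failure makes sensitivity worth checking with an IL-6 dose curve.

On the titration plate, include no LPS, LPS alone, tocilizumab and an irrelevant VHH at the top dose. Use low-endotoxin preps, and judge by CRP, since VHH can interfere with the IL-6 ELISA.

If inhibition reaches the tocilizumab level, use about three times the lowest fully effective dose. If even 1 µM falls short, try a faster-binding or bivalent anti-IL-6, or tether the VHH to a macrophage surface marker to catch IL-6 at its source. If you only need the pathway off, stay with tocilizumab, which can occupy the receptor before IL-6 arrives.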